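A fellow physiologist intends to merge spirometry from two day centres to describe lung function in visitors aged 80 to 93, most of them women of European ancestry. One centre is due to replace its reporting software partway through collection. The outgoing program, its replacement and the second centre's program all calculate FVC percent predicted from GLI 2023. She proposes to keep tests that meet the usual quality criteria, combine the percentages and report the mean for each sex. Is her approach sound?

Yes, it is. Trouble arises when results move from GLI 2012 to GLI 2023, because the newer reference predicts slower late-life decline and, in the oldest adults, a larger FVC than any 2012 group. That switch lowers percent predicted even for people of European ancestry. Here all three programs use GLI 2023, so a given visitor receives the same prediction at either centre, before or after the replacement. She should combine the acceptable tests as proposed and report the means as GLI 2023 percent predicted.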